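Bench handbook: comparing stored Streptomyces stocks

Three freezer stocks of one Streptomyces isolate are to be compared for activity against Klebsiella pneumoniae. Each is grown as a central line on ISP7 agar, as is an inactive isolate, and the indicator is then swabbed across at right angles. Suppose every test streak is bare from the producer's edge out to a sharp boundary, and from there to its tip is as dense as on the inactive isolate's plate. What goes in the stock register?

The usual reading is the length of the clear gap beside the producer, and its flaw is that it misses inhibition lying farther out. On ISP7, K. pneumoniae grows close to some Streptomyces isolates while being partly or completely inhibited at a distance. Here, however, each streak has one zone, that zone starts at the producer, and everything beyond it matches the control. The gap contains all the inhibition, so the usual reading is right.

1. Lay a ruler along the indicator streak with zero at the producer's edge. Starting at the center of the line would add the producer's own growth to the result.
2. Read the distance to the boundary where growth resumes. Since the zone begins at zero, this one number gives both its position and its length.
3. Measure all three stocks in the same way, so that their values are comparable.
4. Enter each stock in the register as active against K. pneumoniae on ISP7, with its gap in millimeters.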